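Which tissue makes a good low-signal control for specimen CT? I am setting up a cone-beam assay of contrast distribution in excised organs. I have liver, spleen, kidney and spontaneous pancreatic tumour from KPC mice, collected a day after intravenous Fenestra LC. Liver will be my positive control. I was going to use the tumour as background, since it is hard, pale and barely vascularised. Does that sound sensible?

**Best answer:** Use kidney as your low-uptake reference. Poorly perfused KPC tumours still take up this liver agent over 24 hours, and some regions become about as bright as liver itself. Subtracting tumour as background would therefore understate uptake elsewhere.

Scan all four tissues together and measure several tumour regions, since the enhancement is patchy. For true blanks, use matching tissues from uninjected mice, as tumour contrast can linger for at least six days. The evidence is modest, so let that side-by-side scan confirm uptake in your specimens.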